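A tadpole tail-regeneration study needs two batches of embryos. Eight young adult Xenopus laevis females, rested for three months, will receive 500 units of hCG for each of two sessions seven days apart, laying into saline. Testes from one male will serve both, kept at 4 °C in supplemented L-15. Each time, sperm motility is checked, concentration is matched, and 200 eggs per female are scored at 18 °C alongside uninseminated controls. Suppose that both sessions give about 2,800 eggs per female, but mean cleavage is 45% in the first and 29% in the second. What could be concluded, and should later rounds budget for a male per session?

Eight females at 2,800 eggs each give 22,400 eggs per session. If you inseminate them all and the samples are representative, that means about 10,000 cleaving embryos the first time and 6,500 the second. Even the scored dishes alone supply about 720 and 460. A regeneration experiment typically uses tens of tadpoles per group and hundreds overall, so embryos are probably in large excess, even after losses in rearing.

The drop is too large to be counting noise, since 1,600 eggs give a standard error of just over one percentage point. Females are the real replicates, though, and the decline is more convincing if most of the eight show it. Matched concentration makes sperm number an unlikely explanation, temperature is constant, and the uninseminated controls account for spontaneous activation.

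What remains is that two things changed together. The testes aged by a week, and the females went from three months of rest to seven days. Sperm can keep swimming while losing fertilising ability, so the motility check does not clear them. Nor does an unchanged egg count clear the females. Growing an oocyte takes months, so the second clutch comes from cells already in the ovary that did not ovulate the first time, and their quality may or may not be equal. With fresh sperm reaching only 45%, the eggs or their time in saline may already be limiting, and another male would fix neither.

You could separate the explanations by splitting second-session clutches between stored and fresh sperm, but that costs an animal to recover embryos you are unlikely to use. The more relevant risk is that the second batch develops less well, which cleavage alone cannot tell you. Putting treated and control tadpoles within each clutch keeps such a difference out of your regeneration comparison.

You could conclude that the second session gave lower cleavage but still thousands of embryos, without attributing the decline to either sperm storage or repeat ovulation. I would keep budgeting one male for both sessions.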